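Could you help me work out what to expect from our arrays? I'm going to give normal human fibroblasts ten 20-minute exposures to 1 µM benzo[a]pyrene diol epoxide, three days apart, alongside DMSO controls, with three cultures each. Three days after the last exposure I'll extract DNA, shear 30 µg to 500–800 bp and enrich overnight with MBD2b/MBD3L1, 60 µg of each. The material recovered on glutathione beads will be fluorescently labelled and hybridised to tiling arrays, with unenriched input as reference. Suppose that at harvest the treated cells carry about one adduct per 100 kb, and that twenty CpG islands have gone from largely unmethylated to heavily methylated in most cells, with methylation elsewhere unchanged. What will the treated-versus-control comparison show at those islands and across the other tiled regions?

The main question is whether the diol epoxide changes DNA recovery or labelling independently of methylation. Its bulky guanine adducts could disturb MBD binding, add nonspecific sticking to beads, or stall a labelling polymerase. At one adduct per 100 kb, however, only about 0.5–0.8% of the 500–800 bp fragments carry one. Adducts favour methylated CpGs, but even a tenfold local excess would affect only about 5–8% of fragments. Losing all of those would shift the log2 ratio by roughly 0.1, far less than a switch to heavy methylation. The adduct's own fluorescence requires ultraviolet excitation and will not register in the usual array channels.

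The capture reagents could mislead if they were saturated, so that newly methylated islands displaced other fragments. Thirty micrograms of DNA is roughly 70 pmol of fragments, against roughly a nanomole or more of each protein, and twenty islands add a negligible amount to the genome's methylated pool. Competition should therefore be essentially equal between arms. Background binding to glutathione beads, shearing and DMSO exposure are shared, while the input reference accounts for differences in sequence abundance. Free epoxide will have hydrolysed long before harvest.

The comparison should show clear gains in enrichment at the twenty islands, provided they are tiled, because densely methylated CpG-rich fragments are the best substrates for MBD2b/MBD3L1. Each should appear as a run of adjacent positive probes, extending a few hundred bases beyond the methylated stretch because of fragment length. Other regions should centre on a treated-versus-control log2 ratio of zero, apart from ordinary noise, including those already methylated in both arms. So few changed islands will not distort normalisation. Peak heights will indicate relative enrichment, with bisulfite sequencing needed for percentage methylation.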